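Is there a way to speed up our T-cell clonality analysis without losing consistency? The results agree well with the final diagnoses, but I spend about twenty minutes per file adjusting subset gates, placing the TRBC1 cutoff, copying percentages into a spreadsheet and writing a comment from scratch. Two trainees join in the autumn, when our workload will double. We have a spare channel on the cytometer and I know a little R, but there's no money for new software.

Yes, I'd build a locked template in your existing software and let R handle the copying and comments.

- Preset the subset gates and link one TRBC1 cutoff across them, checked against the valley in each sample's normal T cells. Daily bead targets will reduce gate adjustments.
- Batch-export statistics to CSV, and have R flag subsets above 85% or below 15% positive, plus low event counts.
- Have the script draft one of five standard comments: polytypic, small clone, abnormal, indeterminate or insufficient. Still review the plots, since percentages can hide TRBC1-dim subsets. These can be artefacts or clones, so report dim staining alone as indeterminate pending dual TRBC1/TRBC2 staining or, if warranted, PCR.

Validate on about 30 previous cases, including difficult ones, which can then become your trainees' competency set.

If gating remains slow, try the free R package openCyto. TRBC2 in the spare channel usually resolves dim subsets and ambiguous cutoffs, which would help your trainees, but adds reagent cost and revalidation.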